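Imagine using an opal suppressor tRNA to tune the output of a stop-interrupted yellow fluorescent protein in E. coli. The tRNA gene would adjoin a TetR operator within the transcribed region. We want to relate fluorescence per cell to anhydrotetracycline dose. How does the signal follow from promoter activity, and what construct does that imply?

Signal above background requires suppression, and suppression requires mature tRNA. The promoter, however, makes operator RNA joined to tRNA. Thus the supply of suppressor equals transcription rate multiplied by working tRNAs obtained per transcript.

RNase P's trimming of natural leaders suggests a healthy second factor. For supP fused to the LldR operator, though, activity vanishes, and an intervening hammerhead ribozyme recovers it. Lacking evidence about this opal fusion, we cannot assume a useful yield. We therefore insert a hammerhead after the operator, its 5′ arm complementing the tRNA's opening bases, to cut precisely at the tRNA's 5′ boundary.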